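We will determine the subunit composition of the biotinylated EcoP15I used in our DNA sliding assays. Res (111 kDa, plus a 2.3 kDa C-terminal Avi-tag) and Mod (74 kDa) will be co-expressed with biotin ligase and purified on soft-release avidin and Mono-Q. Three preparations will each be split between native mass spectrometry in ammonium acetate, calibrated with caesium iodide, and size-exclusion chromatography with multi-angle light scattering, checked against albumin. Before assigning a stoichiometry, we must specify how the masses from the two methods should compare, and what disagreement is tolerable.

Your candidates are far apart: about 261 kDa for Res1Mod2 and 375 kDa for Res2Mod2, with biotin adding only 0.23 kDa per Res. Both methods measure the whole complex, so they should agree apart from modest biases.

Retained solvent and salt usually make native spectra read high, by roughly 0.1–1%, or up to 3 kDa. Light scattering is good to roughly 5%, or 13–19 kDa. Both errors are small beside the 113 kDa gap, and even bound cofactors would add only a kilodalton or so.

The complex could also dissociate differently in the two methods. Electrospray typically uses a few micromolar protein in ammonium acetate, whereas the column dilutes it roughly tenfold over tens of minutes. Nothing here suggests that would matter, and it would leave evidence, such as free Res, a mass that slopes across the peak, or species that change with concentration or collision energy. Compare the dominant intact species, since ion intensities don't measure abundance faithfully.

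I would specify that the native mass lie within about 1% of a candidate calculated from the exact tagged sequences, usually just above it, and that light scattering agree with it within about 5%, with 10% as the outer limit. For Res1Mod2, that means roughly 261–264 kDa and 248–275 kDa respectively. All three preparations should select the same composition, with the native mass excluding nearer alternatives such as Res2Mod1 at 301 kDa. Investigate any discrepancy beyond 10% as possible aggregation, dissociation or bound DNA before assigning a stoichiometry.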